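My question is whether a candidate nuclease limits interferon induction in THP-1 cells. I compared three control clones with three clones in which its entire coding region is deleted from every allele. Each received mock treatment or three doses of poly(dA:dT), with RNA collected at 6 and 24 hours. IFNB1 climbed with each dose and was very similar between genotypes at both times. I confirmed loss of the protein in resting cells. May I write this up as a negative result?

Yes, provided the usual analysis supports it. Validation in resting cells can mislead when a gene is silenced by shRNA, because stimulation may restore the transcript and erase the difference between lines before harvest. That requires an intact gene. Your clones have no copy of the coding region, so the nuclease cannot return, and you need not measure it again in the stimulated samples.

Calculate ΔCq as IFNB1 Cq minus reference Cq. Fit genotype, dose, time and their interactions, with clone as a random effect, after averaging technical wells. For each condition, report the deletion-to-control ratio, 2^−(ΔCq_deletion − ΔCq_control), with its confidence interval, and show the individual clones on the plot.

The response rises with dose, so a ceiling is unlikely to be hiding a difference at the lower doses. If the intervals exclude an increase large enough to matter, state that deleting the nuclease did not appreciably enhance IFNB1 induction under these conditions. This leaves open a redundant role or a role in other cells.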